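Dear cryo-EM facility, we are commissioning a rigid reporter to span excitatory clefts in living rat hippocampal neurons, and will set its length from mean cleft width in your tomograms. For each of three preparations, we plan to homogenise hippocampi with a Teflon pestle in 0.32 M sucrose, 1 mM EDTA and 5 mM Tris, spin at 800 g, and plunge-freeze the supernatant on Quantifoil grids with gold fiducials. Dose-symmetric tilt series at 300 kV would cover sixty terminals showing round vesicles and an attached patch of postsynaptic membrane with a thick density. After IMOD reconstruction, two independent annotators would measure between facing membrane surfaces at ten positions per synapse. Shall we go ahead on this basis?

A rigid reporter needs the width of the cleft in living neurons, so both the measurement and the specimen must be faithful. The imaging is reasonable. The missing wedge blurs membranes in some orientations, but suitably oriented clefts of roughly 20 to 25 nm should be measurable. Round vesicles and a thick density are sensible markers of excitatory synapses, and vitrification avoids shrinkage from fixation and dehydration.

The larger concern arises before freezing. The tissue is homogenised in 1 mM EDTA with no added calcium and stays in that buffer until plunging. The cleft is open to this solution, and several of the complexes that bridge it depend on calcium. N-cadherin needs calcium to remain rigid and adhesive, and neurexins need it to bind neuroligins and LRRTMs. Chelation could loosen these bridges just as homogenisation pulls on the membranes. The very low ionic strength could further alter the packing of cleft proteins. Widening is plausible, but neither the direction nor the size of the change is assured.

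An attached postsynaptic patch does not establish native spacing, because calcium-independent contacts may hold an altered junction together. Selecting attached patches also favours the junctions that best survived. All three preparations would share these biases, so the annotators could agree closely on a mean that is wrong for living cells. Simply omitting EDTA would leave the low calcium, low salt and shear unresolved, and an error of a few nanometres could matter for a rigid molecule.

One change is warranted before the length is fixed: take the measurement from intact rat hippocampal neurons grown on grids and plunge-frozen from physiological saline containing calcium and magnesium, imaging synapses in thin regions with the same tomography and annotation scheme. The risk that the present buffer disturbs cleft adhesion is high, although how far it would shift the mean is uncertain.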